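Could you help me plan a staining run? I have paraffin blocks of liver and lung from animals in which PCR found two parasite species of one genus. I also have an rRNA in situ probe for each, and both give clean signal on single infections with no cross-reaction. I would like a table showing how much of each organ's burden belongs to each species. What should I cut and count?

Order a genus-wide probe first, and budget for it on every specimen. Your controls show that the probes can label the right species. They leave open how many parasites go unlabelled in co-infected tissue, a loss that vanishes from view if you simply add the two counts.

1. Cut serial sections for species one, genus, species two, and haematoxylin and eosin, in that order. Add genus repeats to measure sampling noise.
2. Count tissue stages per unit area in matched regions, giving A, G and B respectively.
3. Give your table three columns per organ: A/G, B/G and unassigned, 1 − (A + B)/G.
4. Use A/(A + B) only if the sum matches G within noise. If it is lower, quote A/G to 1 − B/G for species one. If it is higher, investigate cross-hybridization or faint genus staining.
5. Run several single infections likewise. Divide by their species-to-genus ratios only if those are stable and the corrected sum matches G.

These ranges are reasoned but not validated. They require equal genus detection of both species and no third species.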